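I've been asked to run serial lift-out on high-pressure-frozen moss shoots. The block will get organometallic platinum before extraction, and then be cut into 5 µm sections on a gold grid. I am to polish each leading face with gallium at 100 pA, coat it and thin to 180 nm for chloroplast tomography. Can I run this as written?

One cut here is meant to leave a smooth foundation, yet starts on unprotected material. A beam probably drags the roughness of its starting surface down the cut, so that the overlying coat forms imperfectly.

My section tops will be newly exposed. In roots, polishing through bare tops can leave a porous face coat and curtained lamellae even at low current. In moss that is only a suspicion, and other labs' results are mixed anyway, but thick streaks would obscure my thylakoids.

I'll run a pilot first, giving the tops about 20 seconds of organometallic platinum, polishing through it at 30 kV and 1 nA, and then coating the faces for about 60 seconds. A separate grid will follow the written plan. If cryo-TEM shows a more continuous platinum band and fewer curtains with the cap, I'll cap every section before polishing.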